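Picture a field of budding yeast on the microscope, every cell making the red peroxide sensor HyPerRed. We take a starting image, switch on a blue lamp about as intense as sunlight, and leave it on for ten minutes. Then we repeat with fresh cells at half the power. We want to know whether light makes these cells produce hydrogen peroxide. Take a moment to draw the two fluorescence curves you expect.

Did yours climb? Expect roughly two level minutes, then a downhill slope, steeper at full power. Peroxide is rising, but the lamp bleaches the sensor, and bleaching wins. That timing is thinly documented, so measure yours.

How do we find the peroxide? We give identical exposures to yeast carrying C199S, a variant that cannot sense it. Scale every cell to its starting brightness, then divide each sensor value by the C199S average for the same time and power. Both probes fade, but the working sensor fades less, so this ratio climbs.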